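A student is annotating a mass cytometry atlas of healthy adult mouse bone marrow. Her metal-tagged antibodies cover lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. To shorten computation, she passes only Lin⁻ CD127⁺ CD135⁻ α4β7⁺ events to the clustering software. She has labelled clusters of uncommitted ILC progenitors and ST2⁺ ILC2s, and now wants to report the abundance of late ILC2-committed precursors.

**1. Can her existing clusters supply that number?**

They cannot, because most of the relevant events never reached the software. Expression of α4β7 falls as IL17RB is acquired and stays low as PD-1 disappears. This is a property of the cells, so the filter removes them whether the antibodies carry metals or fluorophores.

**2. How should she find the population?**

She should return to all live, single Lin⁻ CD127⁺ CD135⁻ events with no α4β7 filter. Within them, she should select ST2⁻ IL18Rα⁺ cells and count those that are PD-1⁻ IL17RB⁺. She should not read IL18Rα as a sign that a cell is uncommitted, since its loss is a maturation event that follows ST2 expression.

**3. What can she check, and what remains uncertain?**

She can confirm that α4β7 is strong on PD-1⁺ IL17RB⁻ progenitors and weak on the recovered cells, then calculate the share her filter excluded. The proposed order of stages rests on limited evidence. Mass cytometry also destroys the cells, so testing commitment would require a separate live sort and clonal cultures.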